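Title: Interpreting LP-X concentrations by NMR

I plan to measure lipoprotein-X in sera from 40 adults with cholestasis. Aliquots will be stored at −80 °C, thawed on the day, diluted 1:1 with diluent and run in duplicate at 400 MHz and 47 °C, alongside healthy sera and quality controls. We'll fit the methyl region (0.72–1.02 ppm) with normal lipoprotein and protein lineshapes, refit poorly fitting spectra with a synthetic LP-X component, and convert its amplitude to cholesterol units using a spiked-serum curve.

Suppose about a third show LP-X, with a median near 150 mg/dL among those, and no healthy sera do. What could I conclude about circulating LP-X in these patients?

I first ask whether the particle reaching the magnet is still the one that circulated. LP-X is a phospholipid and free cholesterol vesicle, roughly 30 to 100 nm across, with an aqueous interior. As serum freezes, about nine tenths or more of its water becomes ice within minutes, driving salt from roughly 0.15 M into the molar range and crowding the vesicles together. Water can cross such a small vesicle's membrane in well under a second, so it has ample time to shrink, rupture or fuse. Serum's roughly 5 mM glucose is far below the hundreds of millimolar sugar typically used to protect liposomes.

Would that change the number? The cholesterol remains in the tube, but the fit recognises a lineshape that depends on lipid packing and motion. Fused or redistributed lipid can broaden or be assigned to other components. At 150 mg/dL, about 4 mM cholesterol, I expect much of the vesicle population to be exposed to this damage, so the error could easily exceed duplicate scatter. Under-recovery seems likeliest, and because LP-X is fitted only when the normal model fails, a weakened signal can become a zero. Duplicates share the damage, healthy sera have no LP-X to lose, and freshly spiked standards miss it altogether.

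I also wonder about LP-Z, another abnormal particle in cholestasis. With no component of its own, it could trigger refitting and contribute to apparent LP-X, so I would inspect the refitted residuals.

I would conclude that about a third of the thawed sera show an LP-X-like signal, but I would not report that fraction or 150 mg/dL as circulating values. Both are probably underestimates, and negatives do not exclude LP-X. I would measure unfrozen serum, refrigerated and run within a day or two, and confirm some positives by electrophoresis. Frozen aliquots would be usable only if paired fresh and frozen patient samples agreed across the concentration range.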